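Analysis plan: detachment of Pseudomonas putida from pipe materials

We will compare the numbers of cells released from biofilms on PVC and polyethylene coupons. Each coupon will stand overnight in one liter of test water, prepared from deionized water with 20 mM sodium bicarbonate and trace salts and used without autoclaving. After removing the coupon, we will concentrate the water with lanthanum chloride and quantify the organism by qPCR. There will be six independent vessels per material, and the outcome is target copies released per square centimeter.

Each measurement arises from cells leaving a coupon, being carried down in a lanthanum precipitate and yielding DNA on extraction. The signal therefore reflects both release and recovery.

The settling stage can fail in unautoclaved tap water despite working in autoclaved water, most likely through insufficient alkalinity. The remedy in that case is about 20 mM bicarbonate, added before the lanthanum. Our test water already contains this amount by recipe, so we will follow the standard procedure with no supplement or pH adjustment.

1. We will add 2 mL of 100 mM lanthanum chloride to each liter, for a final concentration of 0.2 mM.
2. Vessels will be mixed for 20 minutes and left to stand for 60 minutes.
3. We will take off the top 900 mL, retain an aliquot, and homogenize the remaining 100 mL for extraction.
4. As routine controls, replicate liters of the same test water will receive 10⁶ to 10⁷ CFU of P. putida and be processed alongside. An equal inoculum will be extracted directly.
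5. Capture in the controls will be the floc copies divided by the copies in both phases, each found as concentration times volume. Our goal is over 60%, against the 10% expected from retained volume alone. Controls with a negative phase will be repeated with a larger spike.
6. Overall recovery will be the control floc copies divided by the copies from the direct extraction.
7. For each coupon, floc copies will be divided by overall recovery and by surface area. We will compare the materials on the log scale and report their ratio with a 95% confidence interval.

Capture differs among species even with ample bicarbonate, so the recovery factor will apply only to P. putida in this water. Should the controls show poor capture, we will use membrane filtration for both materials.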